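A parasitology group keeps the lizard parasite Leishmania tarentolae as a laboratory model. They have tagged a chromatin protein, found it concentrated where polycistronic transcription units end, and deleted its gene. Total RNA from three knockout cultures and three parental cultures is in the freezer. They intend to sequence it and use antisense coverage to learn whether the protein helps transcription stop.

Antisense coverage is the sum of all antisense RNAs a library captures, including those a mutation leaves untouched. Call the responsive fraction f and let it rise k-fold. The mutant-to-parent ratio becomes (1 − f) + fk, or 1 + f(k − 1). A sixfold rise reads as 3.5 when f is one half, but 1.05 when f is one hundredth, at any sequencing depth.

Library preparation sets f. In bloodstream Trypanosoma brucei, rRNA depletion retains 10–100 times more baseline antisense than poly(A) selection, which probably explains why it misses the local peaks caused by base J loss. Yet poly(A) selection largely misses the broad increase caused by losing histone variant H4v.

An unknown defect therefore requires both. Split each RNA into stranded oligo(dT)-selected and stranded, random-primed, depleted libraries. Count strands separately in 5 kb windows, scale per million mapped reads, and divide knockout by parent within each preparation. Score boundary peaks and whole-unit increases separately.

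Leishmania, where J loss causes much stronger readthrough, may behave differently. Compare parental antisense between preparations to measure your own background.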